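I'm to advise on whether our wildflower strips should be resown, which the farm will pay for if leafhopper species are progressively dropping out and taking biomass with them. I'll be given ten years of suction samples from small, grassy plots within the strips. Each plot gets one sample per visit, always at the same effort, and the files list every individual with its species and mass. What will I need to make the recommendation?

The decision rests on biomass lost with vanished species, but even two samples from one day would miss different species. I need to know how much apparent loss occurs when no time passes.

I could shuffle individuals between years at fixed totals, but that carries any general decline into the supposed noise. Random halves of a single sample contain no such decline.

So I'll pool visits within each plot-year and, from its N individuals, randomly assign a Poisson number with mean N/2 to A and the rest to B, redrawing if either is empty. Loss is minus the biomass of species unique to the first half, gain is the biomass unique to the second, and shared species account for the remainder. That is lag zero. Between-year comparisons must use those same halves, so that effort matches.

I'll regress each component's signed square root on lag, with random effects for plot and both years. Having no replicates, I'll also refit without zero. I'll recommend resowing if losses deepen with lag in both fits.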